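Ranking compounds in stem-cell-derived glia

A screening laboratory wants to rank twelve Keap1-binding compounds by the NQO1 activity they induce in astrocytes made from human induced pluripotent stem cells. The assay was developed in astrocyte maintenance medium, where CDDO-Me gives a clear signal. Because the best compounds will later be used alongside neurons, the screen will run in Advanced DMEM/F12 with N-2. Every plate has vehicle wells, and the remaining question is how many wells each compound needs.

The move to Advanced DMEM/F12 matters more than the well count. Medium made on this base can push astrocytic Nrf2 to an apparent ceiling without any neurons present. Good Keap1-directed compounds may then score about 1-fold, and dividing by vehicle hides the reason.

Before screening, culture the astrocytes in maintenance medium, the screening medium and Neurobasal with B-27, using the planned density and exposure time. Give each vehicle or 10 nM CDDO-Me for about 30 hours, and measure NQO1 within the linear range. Divide each vehicle reading by the maintenance vehicle reading to obtain the baseline shift. Divide treated by vehicle within each medium to obtain induction.

A large shift with no induction suggests saturation. Confirm that Nrf2 siRNA removes the shift while non-targeting siRNA does not. Then replace the base, trying Neurobasal with B-27 first, and choose well counts once the baseline is low and induction is preserved.

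The evidence is limited and comes from primary human astrocytes, so this pilot also establishes whether stem-cell-derived cells are affected.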